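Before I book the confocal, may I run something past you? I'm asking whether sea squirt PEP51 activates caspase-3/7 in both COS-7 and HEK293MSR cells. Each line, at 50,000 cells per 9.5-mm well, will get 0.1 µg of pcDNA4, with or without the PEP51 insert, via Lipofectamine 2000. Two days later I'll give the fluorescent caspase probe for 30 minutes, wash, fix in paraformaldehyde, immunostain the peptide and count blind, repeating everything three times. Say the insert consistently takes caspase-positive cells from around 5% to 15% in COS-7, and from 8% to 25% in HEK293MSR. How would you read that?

Let me start with the size of the effect. That's roughly a threefold rise in each line, or 10 percentage points in COS-7 and 17 in HEK293MSR. It repeats across three experiments and is counted blind, so with a few hundred cells per condition I wouldn't put it down to counting noise or a lucky choice of fields.

The thing I'd wonder about is the transfection, since Lipofectamine and plasmid DNA can push cells into apoptosis by themselves. To explain your result, though, that stress would have to be much greater in the insert wells. Both sets get the same reagent, the same backbone and the same 0.1 µg of DNA for the same two days, and a short insert barely changes the number of plasmid copies. Transfection stress may well contribute to your 5% and 8% baselines, but the empty vector already accounts for it, and your increase sits on top of that.

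Then there's what the percentages represent. The probe goes onto live cells before fixation, so it reports enzyme activity at that point. If you're counting all cells, the untransfected ones dilute the effect, and any dying cells lost in the washes would tend to shrink it too. Neither would create the rise. Your peptide stain will show whether the caspase signal is concentrated in expressing cells, as I'd expect. I wouldn't make much of 25% versus 15%, because the lines start from different baselines and the fold changes are nearly identical.

So I'd read it as a yes. Expressing PEP51 leads to caspase-3/7 activation in both COS-7 and HEK293MSR cells, roughly tripling the positive fraction over empty vector, which is consistent with it promoting apoptosis in these cells. Go ahead and book the confocal.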